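A hasty reader would take consistent caliper readings from a mouse's cheek as proof of a sizeable tumor. Yet the calipers also grip muscle, and there may be almost no tumor inside. Repeating the measurement, even blind, cannot remove something that the instrument always includes. I thought of this on reading your fallback plan.

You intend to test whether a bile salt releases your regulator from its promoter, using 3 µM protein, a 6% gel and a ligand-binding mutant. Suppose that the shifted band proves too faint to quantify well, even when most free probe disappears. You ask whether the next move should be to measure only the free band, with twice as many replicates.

That would replace a specific signal with an inclusive one, which errs most when the wanted component is scarce. Your faint complex would be the tiny tumor, and any aggregated probe the muscle. Unlike muscle, aggregate may vanish with treatment, giving you a precise but exaggerated measure of release.

A ligand can return probe to the free band by preventing precipitation while hardly affecting affinity. The mutant won't settle it, since either action requires binding.

Instead, find the absent probe. Image the wells, compare lane totals with DNA alone, and see whether unrelated DNA disappears too. Then spin out precipitate and measure Kd by thermophoresis with no ligand, saturating ligand and a nonbinding analogue. If spinning removes much material, your nominal concentrations are wrong, so reduce the protein or adjust salt or detergent before titrating.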